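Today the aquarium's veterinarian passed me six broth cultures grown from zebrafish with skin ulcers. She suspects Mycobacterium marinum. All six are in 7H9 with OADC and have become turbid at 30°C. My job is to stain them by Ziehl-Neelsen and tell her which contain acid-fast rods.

If I only heat these smears, much of the growth will rinse away. I need UV-C afterwards to make the broth's albumin hold the cells. I'll air-dry 40 µL on a 1 cm circle, heat it at 65°C for 2 hours, and irradiate it uncovered, face up, for 10 minutes at about 3.5 mW/cm². If the crosslinker is busy, I'll use the closed cabinet's germicidal lamp for at least 4 hours. I'll treat the slides as live, stain a medium blank too, and check retention against shielded duplicates.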